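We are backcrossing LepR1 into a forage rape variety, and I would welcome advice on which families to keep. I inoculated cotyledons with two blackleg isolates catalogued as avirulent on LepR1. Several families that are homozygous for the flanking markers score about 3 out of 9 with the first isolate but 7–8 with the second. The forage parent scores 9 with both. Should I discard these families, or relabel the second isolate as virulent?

Do neither yet. The forage background may weaken LepR1 enough for an avirulent isolate to cause nearly full disease. Such weakening differs among isolates, so the low score with your first one does not rule it out.

The deciding test is to put both isolates on verified Topas-LepR1, which expresses the gene strongly. Include Topas, your families and the forage parent, along with further avirulent references and a virulent one. Assess about 32 lesions from eight plants per combination after 10 and 14 days. Repeat if the parents do not exceed about 8.

If the second isolate scores around 2–5 on Topas-LepR1, it is avirulent and its label stands. Weak expression in your families is then plausible, especially if they restrict other avirulent references or their lesions start small and collapse later. If it approaches the Topas score while the references behave, it is virulent and cannot tell you whether your families carry LepR1.

Evidence for this effect comes from few isolates in canola, so let your own controls set the cutoffs. Judge field resistance separately.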